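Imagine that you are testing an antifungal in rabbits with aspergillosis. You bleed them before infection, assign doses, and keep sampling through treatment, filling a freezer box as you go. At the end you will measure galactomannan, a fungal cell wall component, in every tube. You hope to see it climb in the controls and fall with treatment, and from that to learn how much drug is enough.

Now suppose a treated rabbit reads high at every point. Did the drug fail? Look at its first tube. Some rabbits are strongly positive before they are ever infected, and they stay that way. Count them as failures and you will tend to overestimate the exposure needed. Could you subtract the background? Not reliably, because near saturation the assay barely registers change. You can exclude them, but you have already spent those animals.

You collected the right sample, and you needed to read it sooner. So run the assay during acclimatization, before catheters go in. Choose your cutoff beforehand, starting at an index of 0.5 and checking it in your own uninfected rabbits. Confirm positives with new blood, and replace the persistent ones. Test once more within a day before inoculation, read the results, and only then randomize. Everything afterward can go in the freezer box.

How many will you reject? Perhaps a third, perhaps none, as the evidence is sparse. Find your own fraction, p, from the first batch, and expect to screen N/(1 − p) for N places.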